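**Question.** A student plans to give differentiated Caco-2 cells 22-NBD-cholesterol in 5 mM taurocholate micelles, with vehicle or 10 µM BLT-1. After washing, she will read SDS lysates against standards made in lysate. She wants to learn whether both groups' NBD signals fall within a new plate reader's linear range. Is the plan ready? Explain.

**Model answer.** A labelled analogue appears here, and attachments can change how molecules behave. Trailing DNA, for instance, can lengthen a motor protein's apparent runs, probably by helping it rebind its track.

Such changes mislead when the result is attributed to the unlabelled molecule. In this system NBD can hide SR-BI activity, probably by entering passively: BLT-1 leaves its signal intact while cutting 21-methylpyrenyl-cholesterol uptake by over 60%. Labs report mixed results, so anyone studying the receptor must check their probe.

This student, however, is asking about the NBD fluorescence itself. Whichever route the probe takes, her lysates contain exactly what she needs to measure. She should proceed as planned, washing with 2 mM taurocholate, lysing in 0.5% SDS, and reading at 470/530 nm to see whether both groups lie on the straight part of the standard curve.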